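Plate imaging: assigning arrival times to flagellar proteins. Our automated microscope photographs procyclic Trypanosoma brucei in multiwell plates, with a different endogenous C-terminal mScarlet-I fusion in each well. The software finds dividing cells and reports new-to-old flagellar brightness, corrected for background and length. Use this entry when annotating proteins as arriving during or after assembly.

1. Label ratios near one "fusion enters early". C-terminal tagging can hide late arrival despite correct axonemal localisation, possibly through altered interactions or loss of the regulatory 3′ untranslated region. How often is unknown.
2. Retag those genes N-terminally with mScarlet-I, preserving that region. Imaging more wells of the original line would only repeat any artefact.
3. Annotate "during assembly" when both fusions give ratios near one, because agreement supports native timing.
4. If only the N-terminal fusion favours old flagella, suspect late arrival. Confirm by immunostaining wild-type cells, since either tag can interfere.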